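Imaging a tagged lamin is meant to reveal whether a mutation spoils its assembly into the meshwork lining the nucleus. Yet a lipid anchor can hold a poorly assembling mutant at the nuclear rim, where it looks normal until the anchor is removed.

The adhesion protein vinculin is similarly deceptive. Two contacts keep it closed, and weakening only one still yields no droplets with its partner talin. In both cases, an untouched second attachment hides real damage.

**Exercise**

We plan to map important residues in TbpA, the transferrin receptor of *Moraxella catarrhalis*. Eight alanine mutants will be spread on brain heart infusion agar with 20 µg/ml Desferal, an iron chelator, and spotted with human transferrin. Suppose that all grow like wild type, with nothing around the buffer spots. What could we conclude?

**Solution**

Only the final outcome is scored, and that stays normal whenever a backup can deliver it. The counterpart of the anchor, or the second contact, is receptor-independent uptake, probably of iron escaping from transferrin. Even cells with no TbpA grow fully here, so we could wrongly dismiss all eight residues.

Blank buffer spots do not establish receptor dependence, so nothing follows yet. Run wild type and a *tbpA* deletion across 10–50 µg/ml Desferal. Retest the mutants at both ends of the range where only wild type grows, probably 30 and 50. Failure at 50 alone would not make a residue indispensable.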